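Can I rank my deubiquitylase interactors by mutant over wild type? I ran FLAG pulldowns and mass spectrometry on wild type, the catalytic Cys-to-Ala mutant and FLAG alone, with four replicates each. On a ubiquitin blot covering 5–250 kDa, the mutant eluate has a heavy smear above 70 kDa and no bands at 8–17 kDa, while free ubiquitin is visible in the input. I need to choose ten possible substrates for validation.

Your mutant brings down large ubiquitin conjugates without detectable mono- or di-ubiquitin, which is what a working trap should do. This ranking can mislead when a Cys-to-Ala mutant loads up with free ubiquitin, which probably blocks substrates and leaves them bound only to wild type. Your blot covers the relevant sizes and shows no sign of that.

So yes, go ahead. Take proteins enriched over FLAG alone, starting at twofold and 5% FDR, rank them by bait-normalised log2(mutant/wild type), and test the top ten for binding and deubiquitylation.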